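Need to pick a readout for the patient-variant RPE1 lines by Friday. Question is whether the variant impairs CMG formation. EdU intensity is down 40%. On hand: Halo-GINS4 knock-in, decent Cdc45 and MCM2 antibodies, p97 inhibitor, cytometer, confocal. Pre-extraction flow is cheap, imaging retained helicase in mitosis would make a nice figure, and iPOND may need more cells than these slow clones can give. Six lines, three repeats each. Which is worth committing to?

Commit to pre-extraction flow. It measures chromatin-bound helicase components in S phase and is manageable for 18 samples from slow clones. The EdU drop alone could reflect either fewer forks or slower ones.

1. Use Halo-GINS4 as the main readout if all six lines carry it, with Cdc45 as confirmation. Otherwise, lead with Cdc45.
2. Start with 0.5 to 1 million subconfluent cells per sample. Label with 100 to 200 nM fluorescent Halo ligand and 10 µM EdU for 30 minutes.
3. Extract in CSK buffer with 0.2 to 0.5% Triton for 5 minutes on ice, then fix in 4% formaldehyde for 15 minutes. Add 1% BSA to washes to limit cell loss.
4. Do the click reaction, then stain for Cdc45, MCM2 and DNA, splitting panels if needed.
5. Compare median GINS4 or Cdc45 in matched early S gates, subtracting G1 background, and read MCM2 in G1 for licensing. Run all six lines together on three separate days, normalising to each day's control.

Normal MCM2 with low GINS4 and Cdc45 supports impaired CMG formation or stability, while low G1 MCM2 points to licensing. Normal or raised CMG suggests slow forks or helicases that assemble but fail to activate, which I'd follow up with DNA fibres. If CMG is low, blot for total protein and phospho-CHK1, since reduced abundance or checkpoint suppression of origin firing could explain it.

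Before Friday, pilot the control and one variant, checking that S phase signal clearly exceeds G1. If it doesn't with either marker, pre-extract on coverslips and quantify S phase nuclei on the confocal, which also needs fewer cells.

Mitotic imaging with p97 inhibitor is better for a disassembly question, because retention depends on unloading and mitotic entry as well as assembly. I'd skip iPOND, since it typically needs around 100 million cells per sample and unequal EdU incorporation complicates the comparison.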